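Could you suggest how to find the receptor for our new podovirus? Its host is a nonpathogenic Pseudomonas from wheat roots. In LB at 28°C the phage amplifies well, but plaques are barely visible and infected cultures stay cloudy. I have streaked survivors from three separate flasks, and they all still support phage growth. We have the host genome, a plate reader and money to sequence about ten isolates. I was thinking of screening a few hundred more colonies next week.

Find a medium in which the phage clears your parent strain, and do the whole experiment in it. Your survivors may simply display little receptor in LB, so further picking would mostly recover sensitive cells. With LUZ24-like phages and Pseudomonas aeruginosa PAO1, acetate minimal medium permits selection, while exponential LB cells carry some ten times less Psl receptor. Not every laboratory finds such benefits, so test yours first.

Run 24-hour curves from 10⁵ CFU/mL, at MOI 1 and without phage, in LB and MOPS with 20 mM acetate, calcium and iron. Look for clearing and a low infected-to-uninfected area ratio.

Using the successful medium, grow independent precultures to OD600 0.5. Put 10⁴–10⁵ cells and 10⁸ PFU into each of 90 wells, in 200 µL, and shake them sealed for 36–48 hours. Adjust the inoculum until 20–80 wells remain clear. Streak survivors three times, confirm resistance, and sequence them with the parent. Finally, still in that medium, verify that the mutants no longer adsorb phage and that complementation restores adsorption and plaquing.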